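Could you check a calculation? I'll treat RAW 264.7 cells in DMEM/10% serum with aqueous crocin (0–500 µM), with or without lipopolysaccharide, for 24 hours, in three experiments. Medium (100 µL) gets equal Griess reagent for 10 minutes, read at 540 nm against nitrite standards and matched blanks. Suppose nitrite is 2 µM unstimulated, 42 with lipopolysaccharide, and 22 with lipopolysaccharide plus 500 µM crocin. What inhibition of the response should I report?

Suppose our standards and blanks looked fine, yet the answer proved wrong. What could they have missed? One possibility is that crocin left fewer working cells. To explain the whole drop, we would need to lose roughly half the productive cells over the incubation. Crocin is a water-soluble, poorly permeant glycoside that is generally well tolerated, so that much injury is unlikely at 500 µM. A parallel viable-cell count would check it before we call the effect specifically anti-inflammatory.

The other possibility lies in the Griess reaction. Crocin absorbs mainly near 440 nm, and matched blanks remove its small contribution at 540 nm, but they cannot reveal consumption of nitrite in acid. However, a typical reagent supplies roughly 15–30 mM sulfanilamide after mixing, against at most 0.25 mM crocin, and diazotisation is fast. Losing half the signal that way is unlikely, as a nitrite spike into crocin medium could confirm.

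So we subtract the baseline, giving a response of 42 − 2 = 40 µM without crocin and 22 − 2 = 20 µM with it, provided crocin alone also reads about 2 µM. We report 50% inhibition of lipopolysaccharide-induced nitrite accumulation at 500 µM crocin.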